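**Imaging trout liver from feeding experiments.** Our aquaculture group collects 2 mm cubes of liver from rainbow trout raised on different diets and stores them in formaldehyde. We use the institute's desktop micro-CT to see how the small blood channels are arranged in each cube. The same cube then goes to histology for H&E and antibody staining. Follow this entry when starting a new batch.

1. Pilot a slim, unstained paraffin core with a long scan, drift correction and phase retrieval. Wax can yield cellular detail, but routine scans may miss liver's faint boundaries.
2. Compare the slices with that core's stained sections, because other laboratories' experience is mixed. Stay with wax if sinusoids are traceable.
3. Otherwise, prepare fixed, unstained cubes for freeze-drying, since air roughly triples the density step. Acidify with acetic acid, then wash in phosphate-buffered saline followed by ultrapure water to clear salts.
4. Dehydrate in ethanol, snap-freeze and lyophilise in an ethanol-compatible dryer. Stop at constant mass, which indicates dryness.
5. Secure each cube in a dry, sealed, thin-walled tube and scan it. Keep glue out, because filled pores lose contrast.
6. Compare sizes before and after drying. Architecture mostly persists, but volume can drop to around 30% and length to two-thirds.
7. Rehydrate and embed in paraffin, since H&E and immunostaining remain possible.

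The evidence for drying is thin and concerns human liver. Establish conditions on spare trout tissue, and check every antibody against a conventionally processed cube.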